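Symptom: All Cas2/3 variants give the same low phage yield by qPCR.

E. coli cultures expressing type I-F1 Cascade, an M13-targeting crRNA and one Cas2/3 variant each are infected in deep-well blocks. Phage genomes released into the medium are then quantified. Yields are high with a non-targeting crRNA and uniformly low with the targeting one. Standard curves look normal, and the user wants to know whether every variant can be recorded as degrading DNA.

Cause: Flat yields can arise because type I-F1 Cascade can suppress M13 just by binding. Counting genomes inherits the same ambiguity as counting plaques, so even a dead enzyme may look normal. The non-targeting well cannot expose this, since it loses binding along with degradation.

Check: Infect cells carrying Cascade and the targeting crRNA but no Cas2/3. If their yield is equally low, the run says nothing about the variants.

Remedy:

1. Transform the variant, wild-type and Cascade-only strains with a multicopy plasmid bearing the PAM and fully matched protospacer. Transform separate aliquots with a non-target plasmid.
2. Plate dilutions with inducer, selecting for every plasmid, in at least three independent experiments.
3. Divide non-target by target colonies per microgram.
4. Credit a variant only with interference above the Cascade-only value, because Cascade also hinders plasmids partially. Wild type must exceed that value by clearly more than replicate scatter.

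Colony counts are indirect, so confirm important calls with purified proteins. This behaviour is documented for one system in E. coli, so repeat the check whenever the system, target or expression level changes.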